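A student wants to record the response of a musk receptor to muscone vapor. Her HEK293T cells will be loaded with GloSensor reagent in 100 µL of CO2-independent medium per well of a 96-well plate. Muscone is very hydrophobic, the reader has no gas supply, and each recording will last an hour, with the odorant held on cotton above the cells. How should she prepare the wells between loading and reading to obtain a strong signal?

The missing gas supply might suggest trouble with pH, but her medium is made to hold its pH in air.

The open decision is how much liquid to leave between a stimulus and the living cells that report it. It is natural to regard that liquid as an obstacle and minimize it. Doing so assumes that the cells will perform just as well after most of their surroundings have been removed. If they do not, the stimulus can arrive sooner and still produce less signal.

A poorly soluble musk makes draining the wells especially attractive. Yet shallow medium weakens the response to a hydrophobic musk about as much as it does to a fairly soluble phenol. Drying, osmotic stress and a reduced supply of substrate are all possible reasons. By draining the wells, she could make a good receptor look like a feeble one.

She should leave 50 µL in every well, a depth of about 1.6 mm, because going down to 20 µL can be expected to cost about two thirds of the peak. After two hours of loading at 37 °C with 4% reagent, she removes a measured 50 µL by pipette. She then sets a 7 mm cotton ball above the liquid and equilibrates the plate in the reader for 20 minutes. Finally, she dispenses 150 µL of aqueous odorant onto the cotton, starting at 100 µM, and reads every five seconds alongside unstimulated wells that hold the same 50 µL.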